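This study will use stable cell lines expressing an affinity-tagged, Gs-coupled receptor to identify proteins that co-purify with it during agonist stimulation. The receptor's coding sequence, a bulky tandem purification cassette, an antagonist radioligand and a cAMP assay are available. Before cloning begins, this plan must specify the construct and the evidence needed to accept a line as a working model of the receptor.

**Construct.** If the receptor is human A2A in HEK293 cells, the cassette will go on the N-terminus. In stable lines of those cells, a C-terminal protein G/streptavidin-binding peptide cassette raises the agonist concentration needed for half-maximal cAMP about 20- to 30-fold relative to N-terminal placement, although antagonist binding stays tight and the maximum is comparable. The pattern is not established for other receptors, tags or cells. For a similar receptor lacking a signal peptide, we will try the N-terminus first and evaluate it as follows.

**Primary comparison.** Tagged and untagged lines will be matched for surface expression, since receptor number influences potency. We will record full agonist concentration-response curves side by side, across repeats and clones, and divide the tagged half-maximal concentration by the untagged value.

**Supporting measurements.** Antagonist binding cannot qualify a line because it does not measure G protein coupling. A single saturating dose cannot do so because it conceals reduced potency.

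**Decision rule.** An increase in half-maximal concentration beyond the variation between repeats and clones will count as impaired signalling, and that construct will be excluded.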